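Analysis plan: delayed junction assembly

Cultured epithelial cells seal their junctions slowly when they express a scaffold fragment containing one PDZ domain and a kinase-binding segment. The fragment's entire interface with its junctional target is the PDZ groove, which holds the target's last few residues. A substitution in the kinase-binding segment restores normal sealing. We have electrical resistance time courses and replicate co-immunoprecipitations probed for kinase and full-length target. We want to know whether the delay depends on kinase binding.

Co-immunoprecipitation with the full-length target will serve as the selectivity control. That control can mislead when a protein has several attachments to its partner, since one can keep the complex together after another is lost. Here the PDZ groove provides the only attachment. Its failure would show in the existing blots, so a panel of target deletions is unnecessary.

We will first verify that wild-type and mutant fragments were expressed and captured comparably, with little signal in the negative control. Within each replicate, we will divide the target and kinase signals by the amount of captured fragment, using unsaturated exposures. We will then compare sealing times for wild type, mutant and empty vector, treating independent cultures as replicates.

If the mutant keeps the target, loses the kinase and seals like the empty-vector control, we will conclude that the data support a kinase-binding requirement for the delay. If target recovery also falls, the cause will remain unresolved. Retained binding will be described as association in lysates, because this assay does not measure affinity.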